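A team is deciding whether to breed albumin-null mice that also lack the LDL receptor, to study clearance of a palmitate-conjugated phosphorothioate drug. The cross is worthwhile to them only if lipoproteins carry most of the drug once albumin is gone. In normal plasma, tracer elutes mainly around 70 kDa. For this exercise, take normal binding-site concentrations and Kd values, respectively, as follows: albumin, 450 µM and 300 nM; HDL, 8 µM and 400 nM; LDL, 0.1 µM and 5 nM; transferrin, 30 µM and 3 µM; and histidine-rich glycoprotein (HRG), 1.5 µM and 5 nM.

**1. What carries the tracer in normal plasma?**

Put concentration and Kd in the same units and calculate w = C/Kd for every carrier. The weights are 1,500 for albumin, 300 for HRG, 20 each for HDL and LDL, and 10 for transferrin, totalling 1,850. Each share is approximately w/(1 + Σw), giving albumin about 81% and HRG about 16%. HRG matters because it binds the oligonucleotide tightly even without palmitate. It is also close to albumin in size, so the 70 kDa peak cannot simply be labelled albumin.

**2. Do these values justify the cross?**

They do not. Remove albumin and allow for compensation, provisionally doubling everything else until the real concentrations are measured. The weights become 600 for HRG, 40 each for HDL and LDL, and 20 for transferrin. Now sum by elution window. HRG and transferrin keep 620/701, or about 88%, at 60–80 kDa. Lipoproteins carry 80/701, or about 11%. Considering only albumin and lipoproteins would have assigned nearly everything to lipoproteins and supported the wrong decision. LDL binds as tightly as HRG here, but offers fifteen times fewer sites.

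**3. What should the team check before deciding finally?**

They should confirm the affinities for conjugated and unconjugated drug, for example by fluorescence polarization with 2 nM probe, and measure carrier levels in albumin-null plasma. Next they should fractionate whole normal and null plasma, with free-probe and unconjugated controls, and titrate both plasmas to compare overall affinity. Selective HRG depletion followed by add-back would test whether it really is the carrier, since evidence for that role is thin and size cannot establish it.

The calculation is only an equilibrium guide, and columns can lose rapidly dissociating complexes. They should also repeat the fractionation at therapeutic concentrations, where HRG may saturate and lipoproteins may gain a larger share. Breeding should wait for those checks.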